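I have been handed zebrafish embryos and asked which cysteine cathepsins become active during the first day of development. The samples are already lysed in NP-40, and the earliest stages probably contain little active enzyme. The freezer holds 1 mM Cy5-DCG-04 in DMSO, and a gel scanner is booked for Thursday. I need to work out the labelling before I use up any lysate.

My instinct is to dilute the stock and add it, but that stock is an ethyl ester. The ester helps with entering cells, whose esterases then remove it. My lysates have no membrane to cross and may not remove it efficiently. With so little target, most bands could be unrelated proteins, and I might report them as early cathepsins. An inhibitor lane would expose those bands without uncovering anything beneath them. The essential job is therefore to make the free acid first.

1. Just before labelling, I will combine 1 µl of stock, 8 µl of water and 1 µl of 100 mM NaOH. This gives 100 µM probe in 10 mM NaOH and 10% DMSO. It gets one hour in the dark at room temperature, and no longer, because base can harm the epoxide and dye.
2. Meanwhile, I will bring the lysates to pH 5.5 in 50 mM sodium acetate with 2 mM DTT. A duplicate of each gets 10 µM E-64 for 30 minutes.
3. I will add 0.5 µl of treated probe per 50 µl reaction, giving 1 µM. The buffer will absorb the 0.1 mM NaOH carried over.
4. After an hour of labelling at room temperature, shielded from light, I will heat the samples in reducing SDS buffer, run the gel and scan it.

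The evidence for the acid is qualitative and comes from another organism, and some cathepsins may prefer the ester. My first gel will therefore carry both forms, each with and without E-64, at matched protein loads. I want competed bands to persist while the others fade, and only competed bands will count.

If those are weak, I will use a time course to find their best ratio to background. If they vanish after base treatment, I will check the probe by mass spectrometry for the expected 28 Da loss.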